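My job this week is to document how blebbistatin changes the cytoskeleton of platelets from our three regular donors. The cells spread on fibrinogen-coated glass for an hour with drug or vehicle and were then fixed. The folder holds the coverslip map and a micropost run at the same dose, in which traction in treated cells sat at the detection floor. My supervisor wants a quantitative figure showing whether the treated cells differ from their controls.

My first question is whether ordinary morphology can see this effect. It fails when myosin is only mildly inhibited, because platelets with about half their normal traction still build a normal-looking cytoskeleton. In that case I would need STED and STORM to measure packing within bundles and adhesions. Here, though, the dose leaves essentially no measurable traction. That is near-complete inhibition, which disturbs the outline and actin organisation enough for a confocal to show it. I will do the usual analysis.

1. I will stain each donor's treated and vehicle coverslips together with phalloidin, so that differences in labelling cannot pass for a drug effect.
2. I will have the slides coded, then image roughly 20 to 50 separate platelets per condition at the plane of the glass. Laser power, gain and pixel size will stay constant.
3. I will segment the outlines with one rule and calculate circularity as 4π times area divided by perimeter squared. Irregular edges should bring it down in treated cells.
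4. I will measure local fibre orientations and score how closely they agree within each cell. I expect treatment to reduce that alignment.
5. I will count actin nodules using fixed size and brightness criteria, expecting more after treatment.
6. I will report spread area as well, without treating it as a test of the drug. Platelets can cover a normal area even when myosin is strongly blocked.
7. I will summarise the cells for each donor and condition, then plot the three paired differences. The donors are my replicates, however many cells I image.

The figure will show representative images beside circularity, alignment and nodule counts, with the micropost data supplying the direct evidence about force. One confocal booking per donor should cover it.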